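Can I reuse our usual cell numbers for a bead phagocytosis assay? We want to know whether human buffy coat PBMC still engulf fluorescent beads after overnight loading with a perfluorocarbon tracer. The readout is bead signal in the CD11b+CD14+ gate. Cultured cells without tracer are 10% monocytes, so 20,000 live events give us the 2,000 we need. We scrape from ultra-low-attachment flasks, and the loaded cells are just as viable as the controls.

Scale up about twentyfold. A night with that tracer can leave the monocyte gate around ten times emptier, despite healthy cells and careful harvesting. Allow for 5–12% of your control frequency, meaning 0.5–1.2% monocytes. At the lower figure, you need 2,000 / 0.005 = 400,000 live events.

This estimate is tentative, so try paired cultures from several donors first. Make absolute monocyte recovery a check in its own right, because viability will not reveal missing cells, and the ones remaining may not engulf beads as the full population would.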